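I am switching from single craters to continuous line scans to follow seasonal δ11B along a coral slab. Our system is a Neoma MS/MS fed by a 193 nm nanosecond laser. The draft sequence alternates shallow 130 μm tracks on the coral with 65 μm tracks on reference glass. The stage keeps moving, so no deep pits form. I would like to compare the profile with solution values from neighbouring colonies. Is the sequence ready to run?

Your coral beam has twice the diameter of your glass beam, and therefore four times its area. Expect that to lift the profile relative to solution values, even though plasma-loading theory and older instruments point downward. Scanning will not protect you, because the rise occurs in shallow tracks as well as in pits.

Rewrite the sequence with one beam size for both materials. Try 80 μm at 4.5 J/cm² and 12 Hz, and check that the coral's lowest-boron stretch delivers about 40 mV of 11B on 10^11 Ω amplifiers. Scan the glass with those same settings. Do not narrow the coral track to offset its faster ablation, as balancing mass brings no benefit here.

Before running the slab, scan a homogeneous carbonate in triplicate at 50, 80 and 130 μm against 80 μm glass tracks. Subtract the 80 μm mean from each to see your local bias. The effect is only sparsely documented, and slopes from spots do not carry over to lines. Finally, scan a coral reference material and confirm that it matches its accepted value within combined uncertainty.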